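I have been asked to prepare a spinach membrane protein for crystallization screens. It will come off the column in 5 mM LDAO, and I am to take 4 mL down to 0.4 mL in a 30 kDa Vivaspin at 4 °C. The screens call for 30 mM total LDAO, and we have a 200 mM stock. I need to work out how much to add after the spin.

It is tempting to say that LDAO micelles are smaller than 30 kDa, so the buffer will still be at 5 mM. That fails here. This polyethersulfone device passes 0.5 mM LDAO freely, but from 5 mM I should expect a tenfold spin to raise protein-free detergent three- to fourfold, to about 15 to 20 mM. Assuming complete retention, which gives 50 mM, would also be badly wrong. I need a measurement under my own conditions.

1. I will spin 4 mL of buffer alone to 0.4 mL in the same type of device at 4 °C, keeping some feed. Starting at 5 mM is essential, because a more dilute test would mislead me.

2. I will assay feed and retentate by proton NMR against 1 mM DSS, choosing a resolved LDAO signal with a known number of protons. The concentration is 1 mM times the ratio of the LDAO and DSS integrals per proton, corrected for dilution.

3. I will calculate the retention factor, cf = (final − initial)/[(n − 1) × initial], with n = 10. Zero means free passage and one means complete retention. If the retentate were to read 18 mM, cf would be about 0.29.

4. My first estimate of free LDAO in matching runs will be initial × [1 + cf × (n − 1)]. At 18 mM, 0.4 mL would hold 7.2 µmol.

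5. I will add the protein-bound detergent, usually under 2 g per gram of protein, converted to micromoles. Since protein or lipid may change retention, I will check the total once on the real concentrate.

6. The top-up is (target × volume before top-up − amount present)/(stock concentration − target). Supposing a total of 10 µmol, that is (30 × 0.4 − 10)/(200 − 30) mL, or about 12 µL.

I will run the buffer spin before the protein arrives and add stock only once I have the measured LDAO.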